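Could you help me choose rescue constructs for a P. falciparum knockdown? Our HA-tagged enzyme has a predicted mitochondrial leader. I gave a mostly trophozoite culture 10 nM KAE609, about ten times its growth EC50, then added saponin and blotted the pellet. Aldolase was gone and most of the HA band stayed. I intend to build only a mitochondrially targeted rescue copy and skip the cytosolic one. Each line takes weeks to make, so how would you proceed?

Repeat the extraction at 1 µM before dropping the cytosolic construct. Growth EC50 does not measure protein release, and aldolase can escape more readily than its neighbors. A cytosolic enzyme can partly remain even at 100 nM and disappear at 1 µM, so your band may include the very pool you plan to leave unrescued.

1. Synchronize the parasites and use them at 30–34 h in normal-sodium medium. Rings and low-sodium-adapted parasites resist sensitization, and it is unknown whether 1 µM overcomes that.
2. Verify that your saponin lot releases aldolase after drug but not after vehicle.
3. Treat matched aliquots of about ten million infected cells for 2 h with vehicle, 100 nM or 1 µM KAE609.
4. Add saponin to 0.05% with the drug still present, then wash twice in PBS.
5. Dissolve the pellets in 2% SDS and load equal parasite equivalents.
6. Probe for HA, aldolase, EXP2 and a soluble mitochondrial matrix marker, since EXP2 cannot tell you whether the organelle is intact. If aldolase remains, revisit stage and saponin before adding more drug.
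7. Calculate retention as (HA/EXP2 with drug) ÷ (HA/EXP2 with vehicle), and interpret the 1 µM value. Correcting a lower dose for leftover aldolase will not remove the bias.
8. If retention is still dropping between doses, add doses to look for a plateau. Ideally, also require complete release of a leaderless version of your enzyme. The support for 1 µM comes from isoforms of a single enzyme, so this check matters.

If much of the HA signal leaves while the matrix marker stays, build both constructs and test them separately and together. If nearly all of it remains, starting with the mitochondrial copy is reasonable, although a minor loss may reflect a small cytosolic pool. Confirm the location by imaging, because the blot cannot identify the organelle.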